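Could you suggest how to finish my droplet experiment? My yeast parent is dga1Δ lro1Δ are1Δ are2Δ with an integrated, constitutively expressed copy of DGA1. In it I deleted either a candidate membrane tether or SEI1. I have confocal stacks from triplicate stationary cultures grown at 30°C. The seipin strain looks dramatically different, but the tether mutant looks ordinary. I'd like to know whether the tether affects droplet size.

Go ahead and quantify those stacks. Growth at 30°C masks defects when yeast store steryl esters alone and have hardly any droplets, in which case a day at 37°C brings the phenotype out. Your integrated DGA1 restores triacylglycerol synthesis, and your seipin control already responds strongly, so regrowing warmer is unnecessary.

Measure roughly 1,500 diameters per genotype and count droplets in at least 100 cells, including those with none. Compare the full distributions across replicates. If mutant and parent agree, report no detectable size effect in triacylglycerol-only cells.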